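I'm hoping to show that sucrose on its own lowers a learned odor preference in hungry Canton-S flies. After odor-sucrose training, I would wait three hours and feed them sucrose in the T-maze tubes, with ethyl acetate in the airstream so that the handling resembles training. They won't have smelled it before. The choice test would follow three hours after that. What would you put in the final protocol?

Drop the ethyl acetate and move the feeding out of the maze. In hungry Canton-S, either a novel odor or delivery in maze tubes is enough to stop sucrose from weakening the preference. An unscented agar housing vial gives a partial or complete loss, though what makes the vial effective is an open question.

Put 3 ml of 1% agar in 25 ml vials and line them with dried-sucrose paper. Tip the flies in for five minutes, alongside controls on plain paper. Return everyone to sugar-free agar, and test at your scheduled time.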